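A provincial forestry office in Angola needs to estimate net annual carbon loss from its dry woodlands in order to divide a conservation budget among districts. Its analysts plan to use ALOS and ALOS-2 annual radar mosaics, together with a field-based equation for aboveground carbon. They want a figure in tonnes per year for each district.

District totals inherit any systematic error in the change map. Differenced mosaics can contain stripes along satellite paths, and successive sensors can differ by about 1 dB, or roughly 25% in power. Both mimic carbon change, and summing pixels does not cancel them. Working experience is that soil moisture and rainfall do not fully explain the sensor discrepancy, so moisture correction alone can leave false change.

Begin with four years per period, and consider dropping any with widespread striping. Measure and remove the sensor offset at stable sites, excluding wetlands and steep slopes, and reserve other stable sites for checking. Real average growth at the calibration sites is removed as well.

Aggregate to one hectare. For each early–late pair, calculate 100 × (late − early) / (early × years elapsed) in linear power. Within a window 240 km across track by 90 km along track, segment each map by days between acquisitions. Find each segment's first and third quartiles of change, and the fraction of wooded pixels (above 10 Mg C/ha) exceeding the median change across all pairs. Flag segments with any statistic outside its 10th–90th percentile range across that window's segments and pairs. Shift the window by one-third and repeat, masking an area from a pair when more than half its windows flag it.

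Average each period at full resolution, initially weighting years by their surviving pairs. Weight acquisition dates likewise. Convert to carbon, subtract early from late, and divide by each pixel's interval.

Screening is workable but has not been shown to outperform plain averaging or moisture correction. Confirm that path edges fade, known clearings remain, and reserved sites change less than with plain averaging. Retain moisture correction where it reduces stripes and false change.

Composites can miss disturbances lasting a year or two, bias shared by a period escapes screening, and backscatter saturates around 50–75 Mg C/ha. State these limits, then multiply the checked rates by pixel area and sum them by district.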